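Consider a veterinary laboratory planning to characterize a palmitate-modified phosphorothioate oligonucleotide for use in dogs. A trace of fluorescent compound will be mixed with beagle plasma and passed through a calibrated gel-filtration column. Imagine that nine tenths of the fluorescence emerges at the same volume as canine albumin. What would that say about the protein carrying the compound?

At trace levels, each carrier binds a share roughly proportional to its binding-site concentration divided by Kd. The column sorts surviving complexes by size, so the peak sums every similarly sized carrier's contribution. A sum cannot identify its terms, and the result therefore establishes only an albumin-sized complex. Such a peak can persist in albumin-knockout mouse plasma, making other carriers a risk to check in dogs. To separate the terms, rank candidates by that ratio, compare intact and albumin-free plasma side by side, and name a carrier only after selective depletion and add-back.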